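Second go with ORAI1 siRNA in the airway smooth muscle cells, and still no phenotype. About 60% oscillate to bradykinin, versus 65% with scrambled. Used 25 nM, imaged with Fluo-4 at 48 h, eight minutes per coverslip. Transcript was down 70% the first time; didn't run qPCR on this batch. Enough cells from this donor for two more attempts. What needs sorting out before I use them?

First establish whether the siRNA reduces store-operated entry. This batch's knockdown is unverified, and even a 70% drop in transcript can leave plenty of channel at 48 hours. The next suspect is the readout: oscillations start from stored calcium, so the percentage oscillating over eight minutes could miss a slowing or late rundown. It's also possible these oscillations need little ORAI1.

Before spending donor cells, pilot on a less precious batch. Record bradykinin responses for 20 to 30 minutes in normal calcium, in calcium-free buffer applied just beforehand, and after 15 to 30 minutes in 10 µM GSK-7975A or Synta66. If calcium removal changes little, this assay is unlikely to reveal a knockdown. If removal works but the blocker doesn't, check for incomplete block with 5 µM gadolinium in phosphate-free, bicarbonate-free saline, then consider another route and try 1 µM nifedipine. Use a submaximal bradykinin dose, and reanalyse your existing traces for spike frequency in the first and last three minutes, which costs no cells.

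If the blocker works, use the first attempt to compare 25 and 50 nM siRNA at 72 to 96 hours, with matched scrambled controls. From the same transfection, take RNA for qPCR and run both bradykinin and add-back coverslips. For add-back, give 1 µM thapsigargin in calcium-free buffer for ten minutes, then restore 2 mM calcium. I'd want entry down by roughly 70% or more before trusting the knockdown. Fura-2 is better for that comparison if you have it. Score spikes per cell and the fraction still oscillating at the end.

Keep the last batch frozen until you've seen those results. If transcript remains high, change the siRNA or use electroporation. If transcript falls but entry persists, try STIM1 knockdown or dominant-negative ORAI1. If entry is strongly reduced, repeat the experiment unchanged, whatever the oscillations did.

Normal spiking despite a good knockdown is worth confirming in other donors, but even entry too small to show on add-back may sustain spikes in some cell types. To check yours, include a knockdown coverslip with bradykinin and gadolinium in both attempts. If spiking then runs down, residual entry was probably sustaining it.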